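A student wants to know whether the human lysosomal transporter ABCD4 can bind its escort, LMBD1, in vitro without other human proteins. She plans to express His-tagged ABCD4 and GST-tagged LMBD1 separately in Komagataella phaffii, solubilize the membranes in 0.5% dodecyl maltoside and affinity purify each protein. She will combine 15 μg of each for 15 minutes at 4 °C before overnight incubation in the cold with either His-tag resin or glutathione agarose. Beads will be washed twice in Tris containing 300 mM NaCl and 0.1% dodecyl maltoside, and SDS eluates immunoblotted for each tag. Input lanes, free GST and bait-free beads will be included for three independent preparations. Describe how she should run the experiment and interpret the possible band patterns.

The main concern with two detergent-solubilized membrane proteins is that misfolded material could stick together and mimic binding. Free GST and empty beads would not fully reveal this, because neither offers a hydrophobic surface. However, Komagataella generally handles eukaryotic membrane proteins well, dodecyl maltoside is mild, and 0.1% is roughly ten times its critical micelle concentration, so the proteins should stay coated during the salty washes. Aggregation would have to account for most of the recovered partner to mislead her, which is unlikely with clarified preparations of two proteins that associate in cells. A high-speed spin before mixing is sensible, and an unrelated membrane protein would strengthen the specificity claim.

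Leftover eluent could also compete for the beads, but desalting away imidazole and glutathione removes that problem. She should keep detergent present throughout, mix and incubate as planned, and run both capture directions alongside GST plus ABCD4 and each prey with bait-free resin. A little imidazole, around 10 to 20 mM, will reduce background on the His resin. She should elute in SDS at about 37 °C, since boiling can aggregate these proteins.

The design is sound, and I expect reciprocal recovery. If ABCD4 comes down with GST-LMBD1 but not GST, and GST-LMBD1 comes down on His resin only with ABCD4, she can conclude that they bind without other human proteins. Recovery in only one direction is supportive but weaker, and may reflect a masked tag or poor bait capture. Similar prey bands in the controls indicate sticking to resin or GST and say nothing about specific binding. Good inputs and captured bait without prey mean that binding was not detected under these conditions, perhaps because it needs lipids or does not survive washing. Missing input or bait bands indicate a technical failure.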